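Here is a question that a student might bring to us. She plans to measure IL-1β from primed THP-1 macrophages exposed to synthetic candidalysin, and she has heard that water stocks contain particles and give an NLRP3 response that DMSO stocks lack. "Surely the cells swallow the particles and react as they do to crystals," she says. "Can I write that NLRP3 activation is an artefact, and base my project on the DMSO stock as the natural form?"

No, she can't state either claim. Let's see how far she can go.

Water does leave particles, a few micrometres wide, and the insoluble material carries most of the activity. In THP-1 cells, 10 µM of that preparation releases IL-1β through NLRP3. Peptide from DMSO is similarly cytotoxic at just 1 µM, and at that dose it releases IL-1β without NLRP3.

Her crystal explanation is plausible but unproven. Aggregates might instead deliver a concentrated dose of toxin that genuinely activates NLRP3. Could she settle it by blocking phagocytosis or cathepsin B? Those inhibitors reduce both responses, so they won't separate them. And dissolving well doesn't show that a preparation resembles what the fungus secretes.

Remember, too, that this is the behaviour of one supplier's peptide, and results elsewhere are mixed. She needs to check her own material.

First, she dissolves dry powder in neat DMSO, 302 µL to the milligram, giving 1 mM. She pilots doses up to 10 µM for three hours in serum-free medium, with 1% DMSO in treatments and controls, and measures IL-1β and LDH. She should expect to work at 1 µM or less.

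Second, she examines vehicle and both preparations, at 10 µM, under 200× magnification. If she sees particles, she spins 100 µL of stock at 100 × g for five minutes. Assaying the upper 80 µL neat and the remaining 20 µL diluted fivefold tells her whether the activity sinks.

Third, she tries each preparation at 0.1, 1 and 10 µM, keeping DMSO equal, with or without 2 µM MCC950 added an hour earlier. Nigericin confirms that the drug is working.

If only the particulate preparation is inhibited, she writes that NLRP3 dependence varies with preparation in her cells. She offers the crystal idea as a hypothesis, and uses the DMSO stock to study dissolved peptide.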